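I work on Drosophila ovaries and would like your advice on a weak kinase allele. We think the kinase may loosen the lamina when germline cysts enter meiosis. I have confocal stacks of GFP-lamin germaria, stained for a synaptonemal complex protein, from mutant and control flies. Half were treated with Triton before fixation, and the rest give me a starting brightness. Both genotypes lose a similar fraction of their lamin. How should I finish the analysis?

Give the untreated germaria an analysis of their own. A weak allele may leave enough phosphorylation for Triton to remove lamin while still impairing its movement from rim to interior, so equal losses cannot clear this kinase.

Use your stain and cyst position to distinguish early meiotic from mitotic germ cells. Select one equatorial slice per nucleus, since projections contaminate the interior with rim signal, and make sure the interior exceeds background. With mean intensities, compute Q = (rim − background)/(interior − background). For each germarium, compute D = mean early meiotic Q/mean mitotic Q.

Start with the controls. This approach has limited support from worm gonads and needs validation in flies. If control D is not reliably below 1, you have no normal drop against which to judge the mutant.

If it is, set your sample size from pilot variance and compare D between genotypes, using germaria from separate flies. A mutant D closer to 1 suggests a partial defect despite ordinary extraction. If both measures match controls, report no detectable effect and try a stronger allele.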